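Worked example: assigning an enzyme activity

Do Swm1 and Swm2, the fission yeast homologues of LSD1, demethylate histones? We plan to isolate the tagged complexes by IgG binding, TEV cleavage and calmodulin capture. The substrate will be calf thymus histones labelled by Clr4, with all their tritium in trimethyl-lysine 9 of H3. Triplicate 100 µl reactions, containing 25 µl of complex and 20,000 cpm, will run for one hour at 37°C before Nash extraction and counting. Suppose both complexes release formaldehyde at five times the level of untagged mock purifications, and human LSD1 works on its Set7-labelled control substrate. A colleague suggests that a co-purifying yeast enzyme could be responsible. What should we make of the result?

All the label is in trimethyl-lysine, which LSD1-type enzymes cannot demethylate. These flavin-dependent amine oxidases work by oxidising the methylated amine to an iminium ion, which hydrolyses to release formaldehyde. The reaction needs a lone pair of electrons on the nitrogen. Mono- and dimethyl-lysine can supply one, but the quaternary nitrogen of trimethyl-lysine cannot. However much Swm1 and Swm2 differ from LSD1 in site preference, they could not release this label by that mechanism.

The colleague's suggestion therefore becomes the leading explanation. A JmjC-family demethylase, which hydroxylates the methyl group using iron and 2-oxoglutarate, can attack trimethyl-lysine and also yields formaldehyde. It would need those cofactors to be present in the reaction, so the buffer composition is worth checking.

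Neither control answers the objection. The untagged mock accounts for proteins that stick to the resins, but an enzyme bound to the Swm complexes would be absent from it and enriched in both tagged preparations, giving just this pattern. Human LSD1 acts on the monomethyl-lysine 4 made by Set7, so its success shows only that the detection method works.

To find the source, purify complexes containing Swm proteins with inactivating mutations in their oxidase domains, and confirm that they still assemble. Release from trimethyl-lysine should persist. Test whether iron, 2-oxoglutarate and ascorbate stimulate it and whether N-oxalylglycine or a chelator blocks it, and identify associated proteins by mass spectrometry. To address the original question, compare wild-type and mutant complexes on defined mono- and dimethylated H3 lysine 4 and lysine 9 substrates, confirming the loss of 14 Da per methyl group.

The fivefold signal points to another activity travelling with the complexes. It cannot be assigned to Swm1 or Swm2, and whether they demethylate histones themselves remains untested.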